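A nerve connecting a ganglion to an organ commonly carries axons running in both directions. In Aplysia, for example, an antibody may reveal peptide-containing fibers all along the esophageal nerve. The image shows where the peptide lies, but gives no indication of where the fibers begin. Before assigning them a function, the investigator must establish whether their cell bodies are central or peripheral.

Ligate one nerve, maintain the animal near 15°C, and allow three days before fixation. Judge both segments against the intact opposite nerve. Depletion on the ganglion side implies mainly peripheral cell bodies, whereas depletion on the organ side implies central ones.

Although rapid transport predicts overnight accumulation, none may be seen. Disconnected axons instead lose their staining over days, probably through degeneration, so an unchanged early specimen proves nothing. The interval is only narrowly established, and a longer one should be included when examining another peptide or nerve.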